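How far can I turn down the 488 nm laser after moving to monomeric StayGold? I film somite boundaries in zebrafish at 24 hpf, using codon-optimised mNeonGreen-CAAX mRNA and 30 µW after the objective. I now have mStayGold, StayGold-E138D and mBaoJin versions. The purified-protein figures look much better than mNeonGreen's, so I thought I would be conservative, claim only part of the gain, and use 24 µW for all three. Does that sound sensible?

Don't turn it down. Purified-protein figures can overpredict signal in these embryos roughly 1.5- to 3-fold, and even a cautious discount can leave you with half the power you need. Signal also depends on folding, maturation and persistence in the animal, though the cause of this shortfall is unsettled.

Start each protein separately. mStayGold roughly equals mNeonGreen, so stay at 30 µW. E138D is about half as bright, so use 60 µW. mBaoJin is also dimmer and needs a measured increase. What you gain is photostability. Even E138D at doubled power should outlast mNeonGreen, so don't underexpose it. For long movies, I would choose mStayGold.

Then calibrate on your microscope.

1. Give all candidates and mNeonGreen the same CAAX tag and codon optimisation.
2. At the one-cell stage, co-inject about 40 pg of each mRNA with 40 pg of mScarlet3-CAAX mRNA, which controls for injection variability.
3. At 24 hpf, image about 20 embryos per construct, three fields each, at identical settings.
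4. Subtract each channel's laser-off background and divide mean green by mean red. Average within embryos, then compare constructs with Kruskal–Wallis and Dunn's tests.
5. Calculate B as the candidate's mean ratio divided by mNeonGreen's, using B = 1 if they are indistinguishable. Below saturation, your power is 30 µW / B.
6. Confirm that this restores your usual raw signal and image quality.
7. Record several hundred frames in triplicate at several powers, normalise to starting intensity, and compare bleaching at matched initial signal, since equal power flatters dim proteins. Note the power after the objective and the scanned area, because quartering the area quadruples average irradiance.

The starting values come from one confocal system, and the bleaching evidence is thinner than the brightness evidence. Remeasure if you change stage, fusion, temperature or species, or make a stable line.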